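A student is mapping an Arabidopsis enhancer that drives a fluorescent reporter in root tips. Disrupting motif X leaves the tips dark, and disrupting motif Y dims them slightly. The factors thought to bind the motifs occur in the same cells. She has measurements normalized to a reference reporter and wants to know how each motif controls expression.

**How can these data arise?** Both motifs might activate. Alternatively, X blocks repression through Y, so losing X silences the reporter while losing Y barely matters.

**What should she do before assigning roles?** She should mutate both together, although the X mutant is already dark, and measure all four constructs side by side. Then she should calculate Y mutant minus wild type, and double minus X mutant.

**What decides the matter?** A clearly positive second difference, despite a slightly negative first, reveals repression that X normally blocks. Without rescue, X plausibly activates, though it could oppose an untested repressor.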